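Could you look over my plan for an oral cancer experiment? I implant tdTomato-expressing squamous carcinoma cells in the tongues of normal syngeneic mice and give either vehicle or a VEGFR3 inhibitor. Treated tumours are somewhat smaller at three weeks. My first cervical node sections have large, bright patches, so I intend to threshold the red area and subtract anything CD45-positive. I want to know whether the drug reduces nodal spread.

Find out what those patches are first. In immunocompetent mice, follicular dendritic cells can accumulate tumour-derived tdTomato in nodes with no metastasis. They are CD45-negative, so your subtraction keeps them, and signal shared by both arms could hide a working drug.

Collect at matched primary size, recording weight and days since implantation, to separate spread from growth. Fix the nodes and cryosection at least three separated levels. Stain for CD21/35 to show the networks and IgD to outline follicles, with DAPI and native tdTomato. Stain neighbouring sections for CD169 and LYVE-1.

Exclude lacy signal on CD21/35-bright networks and specks inside macrophages. On coded slides, accept only intact, nucleated, reporter-filled cells lacking those markers, using confocal stacks near follicles. Call each mouse against a cutoff chosen beforehand, and calculate burden as 100 × summed confirmed tumour area / summed node area.

The evidence is limited to a mammary model, so measure the network-associated area separately in yours, and revisit any positive node that is red only in its follicles.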